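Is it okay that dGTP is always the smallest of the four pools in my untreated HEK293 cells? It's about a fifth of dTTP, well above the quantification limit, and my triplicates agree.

Yes, that's normal. dGTP is usually the smallest pool in cultured mammalian cells, and dTTP is often the largest. A fivefold gap is reasonable for HEK293, since ribonucleotide reductase regulation and nucleotide turnover naturally keep the pools unequal. With agreeing triplicates and a signal well above your quantification limit, there's nothing to troubleshoot.

A few habits will help when you move on to comparisons:

- Keep confluence and time since feeding consistent. Pools are much larger in S phase, so a crowded dish can read lower without any treatment. Harvesting at about 60 to 70% confluence works well.
- Let dGTP set your cell number. If you expect a treatment to deplete it, use enough cells to put the controls at around ten times the quantification limit.
- Report each dNTP separately, in pmol per million cells and relative to its matched control. A substantial change in dGTP can disappear in a summed total.
- Freeze single-use aliquots of a pooled untreated extract at −80 °C and include one in each run, so you can distinguish assay drift from biology.

Published ratios vary with the assay and growth conditions, so your own untreated values are the most useful baseline. Carry on with the method as it is.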